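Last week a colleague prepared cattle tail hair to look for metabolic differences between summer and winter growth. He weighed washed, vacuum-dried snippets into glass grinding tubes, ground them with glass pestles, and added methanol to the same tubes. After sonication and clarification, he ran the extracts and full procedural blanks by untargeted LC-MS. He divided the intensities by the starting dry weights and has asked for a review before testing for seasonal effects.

The grinding surfaces were glass on glass, and that settles whether he could extract in the same tube. When hair is milled with steel beads in plastic, the wall gets scratched and organic solvent picks up contaminants from it. They raise the background and can suppress analytes in a way that no blank correction repairs. Powder prepared like that should go into a clean tube and be weighed before it is wetted. Here, no plastic was abraded, so moving the powder would have sacrificed material without removing that source of contamination.

His normalization is also correct. The hair he weighed stayed in the tube for extraction, so intensity divided by starting dry mass gives the signal per unit of hair extracted.

He should finish with the ordinary blank filter, keeping features that reach at least three times their blank intensity, since solvents and handling contribute some background in any preparation. He can then test summer against winter using the data he already has. Nothing in this account calls for repeating the extraction.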